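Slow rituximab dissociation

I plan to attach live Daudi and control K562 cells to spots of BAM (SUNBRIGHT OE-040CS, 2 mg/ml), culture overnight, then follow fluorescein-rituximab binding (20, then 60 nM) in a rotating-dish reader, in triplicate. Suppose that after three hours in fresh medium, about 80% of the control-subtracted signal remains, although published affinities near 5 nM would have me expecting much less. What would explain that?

The obvious explanation is avidity. Rituximab has two arms and CD20 is abundant on Daudi cells, so when one arm releases, the other holds it close enough to rebind. Retaining 80% at three hours gives an apparent off-rate near 2 × 10⁻⁵ per second, a half-life of roughly nine hours. A published 5 nM affinity depends on assay conditions and does not itself fix the off-rate.

Could BAM tethering cause the retention? It would have to trap antibody or alter CD20 over much of the cell. Its lipid anchors mainly engage the underside, leaving most membrane freely exposed, and K562 subtraction removes shared nonspecific sticking. Bivalent binding remains the best explanation.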